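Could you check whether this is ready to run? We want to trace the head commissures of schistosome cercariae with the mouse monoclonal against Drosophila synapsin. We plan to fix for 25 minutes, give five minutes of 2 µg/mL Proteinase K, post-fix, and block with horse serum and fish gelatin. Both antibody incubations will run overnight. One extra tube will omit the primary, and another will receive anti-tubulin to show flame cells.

Nonspecific fluorescence from the secondary is the usual concern with whole mounts, but your tube without primary will reveal that.

I am more concerned that your target has to outlast a step designed to break material down. Processing is seldom confined to its intended job, and whatever is least stable can vanish as though it had never existed. Structural biologists meet this pattern when a cross-linked protein complex splits on a native gel despite being whole in solution, possibly because the treatment weakens a contact that the run then breaks.

Your digestion is aimed at the tegument, but it also reaches the proteins you hope to label. Commissures could appear faint or absent, and you would draw too sparse a map. The tubulin tube could falsely reassure you, because even this short exposure often wipes out neural tubulin labeling while flame cells stay bright.

So change the preparation first. Proteinase K impairs anti-synapsin staining, probably by destroying the epitope, and dim nerves need not mean that antibody failed to enter. Mix the suspension vigorously with an equal volume of 8% formaldehyde in artificial pond water, giving 4%, and fix for 2 hours. Rinse in PBS with 0.3% Triton X-100, then permeabilize for 20 minutes in 1% SDS in PBS with no protease. Rinse again and continue from your blocking step.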